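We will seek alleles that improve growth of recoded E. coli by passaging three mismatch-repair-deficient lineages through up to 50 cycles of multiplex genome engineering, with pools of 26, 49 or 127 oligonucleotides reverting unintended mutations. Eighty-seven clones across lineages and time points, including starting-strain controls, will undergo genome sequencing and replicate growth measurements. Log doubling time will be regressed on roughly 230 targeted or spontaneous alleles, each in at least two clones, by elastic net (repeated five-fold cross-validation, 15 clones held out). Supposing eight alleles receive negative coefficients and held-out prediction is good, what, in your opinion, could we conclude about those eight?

Suppose one of the eight is later rebuilt in the starting strain and does nothing, although sequencing, growth replicates and held-out prediction all looked sound. The likely explanation lies in how the clones acquired their genotypes. Without mismatch repair, each lineage accumulates spontaneous mutations, and when a cell gains a beneficial allele, its descendants inherit everything else it carries. A neutral passenger then marks fast growth almost as well as the causal change.

Elastic net cannot distinguish alleles that always occur together, and it tends to share the coefficient among strongly correlated ones. Cross-validation and the 15 held-out clones do not expose this, because they come from the same three lineages and carry the same associations. Starting-strain controls establish that growth improved, but not which mutation improved it.

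For this to change the interpretation, only one or two passengers need to track a beneficial allele closely. With about 72 training clones, 230 alleles, three pedigrees and some alleles seen just twice, that is likely. Repeated oligonucleotide delivery helps by placing targeted reversions in different backgrounds, so a reversion that arises independently and accompanies faster growth each time is fairly persuasive. A spontaneous mutation confined to one branch is much weaker evidence. Shrinkage and shared credit also make the coefficients unreliable as individual effect sizes.

The eight would thus be candidates associated with shorter doubling time, within a model that predicts growth in these lineages. The set probably contains real beneficial alleles, especially those with large coefficients and independent origins, but it may well include hitchhikers, and it cannot be reported as eight demonstrated improvements. Each should be introduced singly into the starting strain and measured in several independent clones against mock-engineered controls. Combining the successful alleles, and reverting doubtful ones in a fast clone, would then reveal effects that depend on background.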